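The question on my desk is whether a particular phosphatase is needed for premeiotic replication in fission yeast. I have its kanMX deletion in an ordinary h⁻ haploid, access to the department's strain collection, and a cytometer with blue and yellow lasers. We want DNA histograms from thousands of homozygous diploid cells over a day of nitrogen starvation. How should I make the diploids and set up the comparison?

My evidence for a requirement would be cells doing nothing. That is only informative if all of them were able to begin. A selection that secures some other property can admit cells lacking the starting signal, and in a population measurement they look just like blocked cells.

The signal here is expression of both mating types. The familiar h⁺ by h⁻ cross with complementing ade6 alleles secures diploidy, but leaves cells that express one type or that mate, probably through ongoing mat1 switching. The former should stay at 2C, making a dispensable phosphatase look necessary. The latter could supply higher peaks that disguise a real block. Bulk PCR wouldn't reassure me, since a mixture contains both alleles too.

So I'll select on mat1 itself and fix its state. I need prototrophic mat1-P and mat1-M parents, both carrying H1Δ17 to prevent switching, one linked to natMX and the other to hphMX. My kanMX deletion goes into each. I'll mate on malt extract and streak next day onto yeast extract agar containing both antibiotics. Fresh colonies will go into minimal sporulation medium with nitrogen at OD600 0.025, grow to 0.3–0.5, and be washed three times and resuspended without nitrogen at 0.5. Wild type and a mei3Δ control for 2C arrest will be built the same way.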